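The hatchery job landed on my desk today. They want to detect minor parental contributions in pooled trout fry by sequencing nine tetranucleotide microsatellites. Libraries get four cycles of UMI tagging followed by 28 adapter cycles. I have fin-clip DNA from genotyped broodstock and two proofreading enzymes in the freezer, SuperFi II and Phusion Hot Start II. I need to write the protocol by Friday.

I cannot choose from the specifications, because fidelity and binding domains do not reliably predict slippage. SuperFi II may give twice Phusion's stutter, which could mimic a minor parent. The tagging enzyme comes first, since it can outweigh the adapter enzyme even in raw reads, and consensus preserves the gap. I will tag identical fin-clip DNAs with each, hold the adapter enzyme fixed, and divide reads one repeat short by all assigned reads per locus, before and after consensus. Phusion is my default, but that ranking rests on little evidence and needs confirming in trout.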